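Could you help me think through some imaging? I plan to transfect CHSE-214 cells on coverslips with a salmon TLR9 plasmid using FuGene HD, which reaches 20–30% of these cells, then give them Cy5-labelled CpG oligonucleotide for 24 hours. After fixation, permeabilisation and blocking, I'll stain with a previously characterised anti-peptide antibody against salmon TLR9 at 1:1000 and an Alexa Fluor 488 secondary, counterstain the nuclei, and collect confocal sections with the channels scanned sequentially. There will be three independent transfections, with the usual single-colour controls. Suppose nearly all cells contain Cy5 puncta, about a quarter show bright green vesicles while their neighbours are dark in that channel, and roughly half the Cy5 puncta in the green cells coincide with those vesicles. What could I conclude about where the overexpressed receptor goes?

I first ask whether anything besides the receptor could make those vesicles green. CpG oligonucleotides, especially phosphorothioate ones, are sticky and might retain antibody, while aldehyde fixation can add autofluorescence. To explain the overlap, though, either effect would have to be bright, and it should also appear in the neighbouring cells, which contain Cy5 puncta and received the same fixative, detergent, blocker and antibodies. Those cells are dark, and the green quarter matches the transfection efficiency. Together with sequential scanning and the single-colour controls, that makes a staining artefact unlikely.

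Next I wonder what else the transfection mixture does. Residual cationic FuGene could bind the oligonucleotide and carry it into cells, and bacterial plasmid contains unmethylated CpG motifs of its own. This would matter greatly if I wanted to claim that the added CpG recruited the receptor. It matters little for asking whether they share a compartment, since uptake in nearly all cells fits ordinary endocytosis, and delivery complexes would not themselves create TLR9 staining.

Finally, permeabilisation could wash out some poorly fixed oligonucleotide, or let it move to the nucleus. To mislead me, it would have to create discrete cytoplasmic puncta on receptor-positive vesicles. Similar puncta in cells without detectable receptor argue against that, and simple loss would mostly hide weak puncta. I would also not expect half the puncta to coincide by chance in single confocal sections unless green vesicles filled much of the cytoplasm.

I would conclude that overexpressed salmon TLR9 reaches intracellular vesicles, including compartments that accumulate internalised CpG, with roughly half the CpG puncta in expressing cells being receptor-positive at 24 hours. These are most likely endosomes or lysosomes, although naming them requires markers. The images do not establish direct binding, CpG-induced relocation or the distribution of endogenous receptor.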